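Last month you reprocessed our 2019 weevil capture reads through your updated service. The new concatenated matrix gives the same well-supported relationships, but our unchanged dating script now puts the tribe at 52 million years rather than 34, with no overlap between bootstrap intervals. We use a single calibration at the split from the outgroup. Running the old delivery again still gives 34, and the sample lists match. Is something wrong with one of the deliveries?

Not necessarily. Processing alone can move an age this far, and the dates can't show which is right. With one calibration, this shift means the tribe's branches have lengthened relative to the outgroup split, which can happen without changing relationships. There are three likely causes:

- The new matrix may be aligned differently, or retain more variable flanks or poorly aligned ends. These can stretch ingroup branches, especially where the outgroup is missing. Realign and trim both deliveries identically and require outgroup coverage.
- Assembly or base-calling changes may have introduced paralogs, low-depth errors or differently handled heterozygotes. Look for longer terminal branches, then mask weak calls and drop outlier loci.
- Outgroup recovery or alignment may have changed, shortening the calibrated branch. Compare its completeness and distance to the ingroup, and remove contaminated or reference-biased sequences.

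The quickest test is to date both matrices using only shared loci and sites, with matching missing data. If the ages converge, coverage or trimming is responsible. If not, compare the alignments and inspect the differing bases against the reads. Also check any hard-coded partition boundaries or alignment length in your script, which would now be out of date.

Bootstrap replicates all inherit their matrix's processing, so separate intervals don't imply a faulty version. Hold off reporting either age alone, and send us both delivery IDs and the undated trees so we can compare processing settings. If neither has an error, date both under two alignment methods (one codon-aware for coding loci) and three sample completeness thresholds, cross-validating smoothing each time. Choose a preferred age by data quality and report the spread as a sensitivity range.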